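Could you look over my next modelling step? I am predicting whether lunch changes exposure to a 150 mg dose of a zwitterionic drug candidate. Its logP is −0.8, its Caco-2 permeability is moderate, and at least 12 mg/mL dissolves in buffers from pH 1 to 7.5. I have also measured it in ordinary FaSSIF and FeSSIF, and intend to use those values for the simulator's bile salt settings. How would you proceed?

Your existing measurements are sufficient for those settings. I would ask for more if this were a lipophilic, poorly soluble zwitterion that relied on micelles to dissolve. For such compounds, the lack of fatty acids in ordinary media can inflate predicted fasted exposure, so it pays to fit a second pair of media containing oleic acid and cholesterol. Your compound is hydrophilic, and the whole dose dissolves in about 13 mL of buffer. Micelle composition will not decide how much is in solution.

First, enter the pKa values and aqueous solubility profile, and fit the partition coefficients to your two media in the normal way. Expect a small, loosely determined micellar contribution, which is harmless here.

Next, enter the permeability and run the fasted and fed simulations with that one coefficient set.

Finally, compare peak concentration, time to peak and total exposure, using clinical data when you have them. Concentrate your review on permeability and gastric emptying, since lunch may delay the peak even when the drug is fully dissolved.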